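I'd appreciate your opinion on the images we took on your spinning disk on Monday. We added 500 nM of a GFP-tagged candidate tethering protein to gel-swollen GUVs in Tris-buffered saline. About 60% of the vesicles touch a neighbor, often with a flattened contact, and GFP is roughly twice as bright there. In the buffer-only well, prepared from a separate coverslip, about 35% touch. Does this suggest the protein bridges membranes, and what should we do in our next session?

It's compatible with bridging, but doesn't show it yet. Two touching membranes, each coated with protein, give twice the GFP signal without any enrichment. Flattening does indicate adhesion, but bare GUVs can stick in saline. On PVA at this salt concentration, they also grow as crowded domes that tapping releases in clusters, so 60% versus 35% could reflect differences in density or harvesting between coverslips.

Next session, I'd do this:

1. If your gel is PVA, use little lipid (about 5 µL of 1 mg/mL per 22 mm coverslip) and harvest by gently pipetting just above the surface, without tapping or sonicating.
2. Split one batch, containing about 0.1 mol% far-red lipid dye, between casein-blocked wells. Dilute until few vesicles touch, and match osmolarities, including the protein addition, since deflated vesicles flatten readily.
3. Compare storage buffer with 50, 150 and 500 nM protein. Include membrane-bound GFP at similar brightness, such as His-GFP on nickel lipids, because GFP can dimerize.
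4. Image before addition and for 30 minutes afterward. Watch whether new contacts form, spread and survive gentle flow.
5. Divide contact intensity by the sum of the two free membranes in each background-subtracted channel. Lipid should give about 1, and GFP clearly above that indicates enrichment.
6. Score flattened contacts in random fields at similar vesicle density, eventually across three preparations.

Dose-dependent adhesion beyond the GFP control would be good evidence even without enrichment. If the controls remain sticky, test whether the protein clusters 100 nm liposomes by dynamic light scattering.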